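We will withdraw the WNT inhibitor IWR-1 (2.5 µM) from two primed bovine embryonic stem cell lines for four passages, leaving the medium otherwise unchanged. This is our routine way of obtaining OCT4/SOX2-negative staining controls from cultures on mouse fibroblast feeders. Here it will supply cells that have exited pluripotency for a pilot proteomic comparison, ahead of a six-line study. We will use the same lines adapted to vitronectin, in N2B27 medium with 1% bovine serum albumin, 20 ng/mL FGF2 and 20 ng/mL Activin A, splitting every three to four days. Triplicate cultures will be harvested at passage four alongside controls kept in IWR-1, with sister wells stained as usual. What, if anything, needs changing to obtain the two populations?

Four passages gives you twelve to sixteen days, and the medium changes and splits should clear IWR-1 early on. That also leaves ample time to dilute out existing OCT4 and SOX2, provided their expression stops.

But why would it stop? IWR-1 stabilizes Axin and so restrains β-catenin. Removing it lets cells respond to whatever WNT is present, without supplying any. Your routine works on fibroblast feeders, which can provide WNT ligands and other signals. On vitronectin that source is gone, and N2B27 with albumin isn't a dependable replacement. The cells may make their own WNT, but each feed and split dilutes it, and the feeder result doesn't tell us whether they make enough.

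Meanwhile, you keep replenishing FGF2 and Activin A at 20 ng/mL, both of which support primed pluripotency. So there is a real risk that the withdrawn cultures stay largely OCT4/SOX2-positive, or become a mixture, although findings on feeder-free IWR-1 withdrawal vary from lab to lab. Your proteomics would then mostly describe removal of a tankyrase inhibitor, and sister wells at passage four would tell you only after the time was spent.

Waiting longer wouldn't reliably supply the missing signal. Dropping FGF2 and Activin should encourage exit, but tends toward neuroectoderm, which keeps SOX2. Activating the WNT pathway directly fits your aim better, because together with Activin it should drive mesendoderm, with SOX2 falling first and OCT4 later. CHIR99021 does this without needing a ligand, although the response of these lines is untested, and the comparison will then describe WNT-induced differentiation.

I would therefore change the exit arm by withdrawing IWR-1 and adding CHIR99021, starting at about 3 µM, while keeping the controls in IWR-1. Stain sister wells during the first two passages so there is time to adjust the dose, and send the passage-four harvest for proteomics only if your usual staining shows that both markers have been lost.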